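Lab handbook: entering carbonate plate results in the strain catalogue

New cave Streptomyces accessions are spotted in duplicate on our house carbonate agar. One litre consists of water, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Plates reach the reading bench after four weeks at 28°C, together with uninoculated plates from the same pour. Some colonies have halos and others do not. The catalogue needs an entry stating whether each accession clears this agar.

A missing halo needs a second look when a cave isolate has been tested only with sugar present. Glucose can suppress dissolution on minimal medium, even though it promotes it on dilute nutrient agar. The house recipe is a minimal medium with no added sugar, so that concern does not apply. Read the plates as they stand.

1. Inspect the uninoculated plates first. They should be evenly cloudy, because thin patches from a poorly mixed pour can be mistaken for clearing. Repeat the batch if they are not.
2. Record whether each spot has grown. An isolate that failed to grow has not had a fair test, so enter "no growth" and spot it again.
3. Examine each colony against a dark background and record clearing in its own column. Count a transparent zone as positive. Colony size is no guide, since a thin colony can still dissolve carbonate.
4. Compare the duplicates. Accept matching scores and repeat any that disagree, as uneven inoculum or agar depth can affect how visible a zone is.
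5. Enter isolates that grew without a halo as "no detectable dissolution on house carbonate agar". No further plates are needed for this entry. The wording names the medium because a strain may behave differently on another.
6. Attach the recipe, temperature and incubation time, noting asparagine as the nitrogen source. Other laboratories may use ammonium salts, which can acidify the agar during growth and change the outcome.
7. Summarise the batch as the number clearing divided by the number that grew, listing growth failures alongside so that the denominator is plain. Present this as a laboratory result on this agar, since a halo does not establish that the organism dissolves rock underground.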